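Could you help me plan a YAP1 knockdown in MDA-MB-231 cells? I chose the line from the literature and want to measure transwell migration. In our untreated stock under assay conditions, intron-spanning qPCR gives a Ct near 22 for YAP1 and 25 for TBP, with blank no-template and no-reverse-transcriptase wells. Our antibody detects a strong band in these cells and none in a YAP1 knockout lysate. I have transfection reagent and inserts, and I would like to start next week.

Go ahead with MDA-MB-231 and order the siRNAs now. A line taken from the literature causes trouble when it scarcely expresses the target, which is why an untested choice should be checked against controls from unrelated RNA-seq studies. Your YAP1 signal appears about three cycles before TBP under the conditions you will use, and a specific antibody detects the protein. You have already met the condition for starting.

1. Obtain at least two independent siRNAs against different parts of the transcript, along with a non-targeting control. Include a reagent-only well to reveal transfection toxicity.

2. Run a small pilot across the supplier's recommended concentrations. Choose the lowest dose that gives strong depletion while leaving the cells healthy, since higher doses encourage off-target effects.

3. Measure RNA at about 24 to 48 hours. For each sample, subtract the TBP Ct from the YAP1 Ct. Subtract the corresponding difference for the non-targeting control to get ΔΔCt, and calculate the fraction remaining as 2^−ΔΔCt. This ordinary relative calculation is appropriate with your strong baseline.

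4. Blot at about 48 and 72 hours with a loading control, and schedule migration for a time when the protein is clearly reduced.

5. Seed equal numbers of viable cells into the inserts, keeping the attractant and incubation time identical across groups. Count migrated cells with the sample labels hidden. Plate some cells in parallel to measure growth and survival over the same interval, because fewer living cells can look like poorer migration.

6. Repeat with at least three independent transfections on different days, confirming protein loss each time. Treat each transfection as one replicate and average its inserts.

7. If the siRNAs agree, restore YAP1 with an siRNA-resistant construct and compare it with empty vector.

Reduced migration with both siRNAs, accompanied by protein loss and reversed by rescue, would support a requirement for YAP1 in these cells.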